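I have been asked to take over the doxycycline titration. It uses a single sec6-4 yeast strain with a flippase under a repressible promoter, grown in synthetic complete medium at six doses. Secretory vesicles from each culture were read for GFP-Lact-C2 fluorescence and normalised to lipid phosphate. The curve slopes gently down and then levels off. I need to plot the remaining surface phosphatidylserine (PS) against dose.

That plateau could be zero exposure. Even PS-free vesicles fluoresce, perhaps at two-thirds of normal in synthetic medium, and using one strain throughout does not cancel an additive background. That figure is tentative, so I need my own.

I'll rerun the series beside sec6-4 cho1Δ cells carrying the probe, all in identical medium with 1 mM ethanolamine. For each preparation, I'll plot (treated − cho1Δ) / (untreated − cho1Δ), assuming constant background and a linear response. Doses indistinguishable from cho1Δ across repeats get recorded as having no detectable exposed PS.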